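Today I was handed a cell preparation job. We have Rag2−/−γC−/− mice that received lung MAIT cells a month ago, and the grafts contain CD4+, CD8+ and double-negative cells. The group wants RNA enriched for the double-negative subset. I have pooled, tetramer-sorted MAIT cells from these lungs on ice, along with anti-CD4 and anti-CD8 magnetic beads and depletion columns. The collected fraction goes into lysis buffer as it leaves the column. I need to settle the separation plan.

Most people would add both kinds of beads and keep the flow-through. Is there any reason I shouldn't? Targeting CD4 and CD8 fails to give a double-negative graft when antibodies are injected briefly, soon after transfer. Conventional T cells disappear then, but the MAIT population expands with its subsets largely preserved.

My cells are physically separated and immediately lysed, so what passes through the column is what I measure. Surface expression should predict removal here. I will use both beads, check purity on a reserved aliquot as usual, and extract the RNA.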